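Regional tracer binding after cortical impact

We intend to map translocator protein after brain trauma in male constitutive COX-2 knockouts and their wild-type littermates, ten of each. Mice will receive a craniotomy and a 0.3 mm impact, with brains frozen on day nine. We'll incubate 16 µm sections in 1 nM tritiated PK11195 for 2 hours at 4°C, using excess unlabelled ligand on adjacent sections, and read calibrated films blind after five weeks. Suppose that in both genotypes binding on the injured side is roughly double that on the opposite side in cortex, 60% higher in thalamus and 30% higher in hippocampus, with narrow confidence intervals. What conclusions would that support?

The opposite hemisphere is the reference, and it can itself respond mildly to trauma. That would make these ratios understate the response rather than create it, and the calibrated films let you compare absolute binding between genotypes directly.

The results support increased translocator protein binding on the injured side at day nine, proportionally greatest in cortex, followed by thalamus and hippocampus. This is consistent with reactive microglia, macrophages and astrocytes around the lesion and in connected regions, although the tracer does not distinguish those cells. With littermate controls and narrow intervals, the matching increases indicate that COX-2 is not required for this response, and that its lifelong absence makes little difference to this measure in males at this time.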